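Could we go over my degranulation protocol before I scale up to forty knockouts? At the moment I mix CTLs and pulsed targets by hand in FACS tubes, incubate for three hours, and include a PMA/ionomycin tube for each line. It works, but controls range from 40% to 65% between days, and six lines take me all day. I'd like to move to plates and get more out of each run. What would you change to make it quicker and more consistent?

I'd move to 96-well round-bottom plates, shorten the incubation, and read on a plate sampler. Assuming CD107a is your readout, this is a good starting protocol:

1. Use CTLs at the same day after stimulation, fed the day before. Culture age and condition are likely sources of your variation.
2. Pulse one batch of dye-labelled targets with 1 µM peptide for an hour, using single-use aliquots, then wash.
3. With a multichannel, combine 100,000 CTLs and 100,000 targets in 200 µL containing anti-CD107a from a master mix. Count carefully, because the ratio changes the response.
4. Spin at 200 g for one minute to synchronise contact, then incubate at 37°C. Compare one, two and three hours once, and pick the shortest with good separation.
5. Chill, stain for CD8 and viability in the plate, and fix if acquisition will be delayed.

Run pulsed targets in triplicate and one unpulsed well per line, so forty knockouts fit on two plates with controls. Save PMA/ionomycin for hits. It bypasses proximal TCR signalling, but strong degranulation can still need integrin-mediated contact, so measure conjugate formation before calling an unrescued hit a secretion defect. This may vary between systems, so check your controls with drugs alone and drugs plus targets, with and without LFA-1 blockade.

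Put non-targeting controls and a known defective line, such as an Unc13d knockout, on every plate. Report percentage positive and median fluorescence relative to that plate's controls. Pilot with your six lines first, and retest hits across a peptide titration, since saturation can hide partial defects.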